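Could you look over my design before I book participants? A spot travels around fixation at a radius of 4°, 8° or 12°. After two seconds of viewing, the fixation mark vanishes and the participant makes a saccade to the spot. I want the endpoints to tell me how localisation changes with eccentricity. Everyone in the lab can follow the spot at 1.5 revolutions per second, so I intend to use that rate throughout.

Run it at about 0.26 revolutions per second instead. People can follow a spot much faster than they can land on it, even with your preview. At your rate, expect saccades to cover about three quarters of the smallest radius and under 60% of the largest. That would look like an eccentricity effect on localisation, although it probably reflects saccade programming.

1. Pick a tolerable gain g, the ratio of saccade amplitude to radius.

2. Calculate the top linear speed as v = −100 ln[(g − 0.39)/0.56]. A gain of 0.85 permits about 20°/s.

3. Divide by each circumference, 2πR. Your limits become about 0.8, 0.4 and 0.26 revolutions per second, and a common rate must use the lowest.

4. Pilot around those limits, adding stationary spots and extinguishing the target as the saccade starts. Use no acceptance window around the orbit, because it would conceal short landings.

5. Refit gain against speed with participant random effects. Evidence that linear speed alone governs gain is limited, so test a radius term before fixing your rates.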